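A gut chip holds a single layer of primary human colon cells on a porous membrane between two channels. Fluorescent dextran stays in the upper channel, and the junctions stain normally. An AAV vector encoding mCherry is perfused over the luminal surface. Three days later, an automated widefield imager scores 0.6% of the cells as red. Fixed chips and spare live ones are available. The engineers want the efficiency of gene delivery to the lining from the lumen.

Most people would divide red cells by total nuclei. Consider what enters that ratio. A fraction f of cells may lie unpolarized on the lining, meeting the dose first and exposing normally basolateral receptors. Barrier tests miss them because the sheet beneath is sealed. If their positive rate is u and the lining's is p, a view from above measures

m = (1 − f)p + fu.

Hypothetically, f = 0.02 and u = 0.30 give 0.6% with p = 0. Focusing on the uppermost cells only gives u more weight.

You must therefore measure p directly. Stain nuclei, ZO-1 and E-cadherin, and take full-height confocal stacks of preselected fields at steps of 1 µm or less. In XZ and YZ, integrated cells sit among their neighbors and share their junctional belt, whereas overlying cells sit above it. Then p = integrated positives / all integrated cells. Tally overlying and ambiguous cells separately.

This derivation assumes that cells stay put, but epithelia can expel cells after entry. Before dismissing overlying positives, compare overlying cell numbers on undosed chips, image earlier times and search the luminal effluent for red cells.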